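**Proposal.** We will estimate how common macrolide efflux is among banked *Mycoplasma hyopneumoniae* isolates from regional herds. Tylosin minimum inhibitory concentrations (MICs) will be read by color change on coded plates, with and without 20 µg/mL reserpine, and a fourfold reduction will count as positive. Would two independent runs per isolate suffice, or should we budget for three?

**Review.** Reader bias is the obvious objection to a color endpoint, but coding handles it. My concern is continuous exposure to an additive with no evidence that the cells tolerate it. Accumulating harm can resemble a targeted effect, as when mouse neurons freed from inhibition later die, so that obesity attributed to altered signalling may instead reflect their loss. Here, weakened bacteria would make less acid and appear more susceptible, inflating your prevalence in every replicate alike.

Although other mycoplasma protocols use it, 20 µg/mL reserpine inhibits this species. Change to 5 µg/mL, which permits normal growth and large MIC shifts in laboratory strains. Field isolates may differ, so fund reserpine-only and solvent-only wells for each before funding a third run. Retest at a lower dose wherever reserpine delays the color, and reserve third runs for discordant pairs.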